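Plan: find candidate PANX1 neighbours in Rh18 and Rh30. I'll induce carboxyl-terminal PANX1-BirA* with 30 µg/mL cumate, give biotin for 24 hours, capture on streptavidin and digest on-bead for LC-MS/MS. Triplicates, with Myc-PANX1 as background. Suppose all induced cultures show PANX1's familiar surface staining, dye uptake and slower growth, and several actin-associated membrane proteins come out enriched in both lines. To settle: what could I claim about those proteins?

The first question is whether the fusion behaves like PANX1. BirA* adds roughly 35 kDa to a carboxyl terminus involved in trafficking and channel regulation, and a misfolded fusion stuck in the ER would label the wrong neighbourhood. Here, surface staining shows that it reaches the membrane, dye uptake is consistent with working channels, and slower growth shows that it retains the expected cellular effect. Together these make serious disruption by the tag unlikely.

The Myc-PANX1 cultures share PANX1 overexpression and its effects on growth, but have no ligase. They therefore account for endogenously biotinylated proteins and for proteins that stick to the beads. This matters for cytoskeletal proteins, which are abundant and often sticky. Consistent enrichment over that background across triplicates points to labelling by the fusion, and finding the same proteins in Rh18 and Rh30 argues against a peculiarity of one line.

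BirA* labels accessible lysines within roughly 10 nm, and the signal accumulates over the 24 hours. Hits can therefore be direct partners, other members of a complex, or proteins sharing the same patch of membrane. The PANX1 carboxyl terminus faces the cytoplasm, so proteins linking the membrane to cortical actin are physically sensible neighbours. Ranking them by enrichment and reproducibility will give a useful shortlist. Co-immunoprecipitation, comparison with an unrelated membrane-targeted BirA*, and knockdown would be the later steps for claims about association, selectivity and function, respectively.

I can claim that these actin-associated membrane proteins are candidate neighbours of induced PANX1 in both rhabdomyosarcoma lines, identified by proximity labelling with a fusion that retains the tested PANX1 behaviours. They suggest that PANX1 sits near the membrane's attachments to the actin cortex, and they are good candidates to take forward.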